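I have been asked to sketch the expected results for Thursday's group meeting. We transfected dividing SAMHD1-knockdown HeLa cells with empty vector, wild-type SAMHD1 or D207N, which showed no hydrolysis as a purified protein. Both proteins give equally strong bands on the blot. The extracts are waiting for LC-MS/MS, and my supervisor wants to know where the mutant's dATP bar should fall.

Can I carry the purified result over to cells? That would be risky with a regulatory mutant such as D137A, whose intact active site can still lower dNTPs during overexpression. But D207N damages the catalytic site itself, and neither abundant protein nor cellular GTP would repair it. The straightforward prediction holds, so I will draw D207N level with empty vector and wild type below both. Findings on SAMHD1 mutants vary between labs, so I will check the sketch against our independent transfections when the measurements arrive.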